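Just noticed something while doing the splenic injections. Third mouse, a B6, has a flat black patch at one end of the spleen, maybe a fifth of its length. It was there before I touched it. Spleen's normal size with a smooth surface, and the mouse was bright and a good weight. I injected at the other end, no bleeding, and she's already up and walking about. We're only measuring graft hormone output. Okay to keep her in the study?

Yes, keep her in. That is almost certainly splenic melanosis, a harmless collection of melanin-containing cells that is well known in B6 and other pigmented mice. It typically appears just as you describe, as a flat black patch at one end of an otherwise normal spleen. It shouldn't affect engraftment or hormone output, particularly with the graft at the opposite end.

The things that would have worried me look different. A haematoma or tumour usually bulges or distorts the surface, lymphoma generally enlarges the spleen, and an infarct tends to be dark red at first, then pale and sunken. A patch that was there before you touched it, on a smooth, normal-sized spleen in a healthy mouse, gives you no reason to chase any of those.

Write down its position and rough size on her surgical record today, so that whoever does the harvest doesn't mistake it for graft necrosis or injection damage. Note which end you injected as well, and that you decided to retain her before seeing any hormone results. She needs only the usual analgesia and postoperative checks, and can be analysed with the rest of her group.

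If you end up sectioning the spleen, expect dark brown granules in that area, which can be confused with DAB staining, so a red chromogen is easier to read. You don't need to confirm the pigment for this study, though melanin is negative with Perls' stain and haemosiderin turns blue, should anyone ask.

You may well see another in this batch. If so, do the same again: inject into the normal-looking end, make a note and carry on.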